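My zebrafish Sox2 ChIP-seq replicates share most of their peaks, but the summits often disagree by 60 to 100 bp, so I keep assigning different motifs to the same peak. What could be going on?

Most likely the summits are just imprecise. A summit is a noisy estimate, and shifts of that size are common with long fragments or modest coverage. Plot the disagreement against peak strength. If strong peaks agree, noise is the cause. If they also disagree, compare fragment sizes and check that the caller estimated a sensible length for each replicate. Peaks with two bumps may contain several real Sox2 sites, with a different one winning each time.

I'd pool the replicates, run MACS2 with call-summits, and keep peaks supported by both. Then scan 100 bp either side of each summit and record all good motif matches, rather than just the nearest.

If you need individual sites resolved, shear to 150 to 300 bp and sequence paired-end, or try ChIP-nexus. For sonicated ChIP, choose adapter ligation over on-bead tagmentation, which can blur summits by putting both strands' 5′ ends on both sides of a site.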